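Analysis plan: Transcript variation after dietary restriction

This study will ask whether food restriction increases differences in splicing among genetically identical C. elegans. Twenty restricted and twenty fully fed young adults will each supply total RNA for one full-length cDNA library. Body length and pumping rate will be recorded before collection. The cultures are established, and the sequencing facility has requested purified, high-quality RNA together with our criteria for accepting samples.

Animals will be bead-milled intact in RLT containing 1% beta-mercaptoethanol, immediately after picking, and their RNA will be purified with RNeasy. No detergent and proteinase K incubation will precede milling, because it can substantially degrade RNA and offers no gain in recovery. Acceptance will therefore depend on integrity as well as concentration. Triplicate pilot pools of about 30 worms, and a control pool extracted alongside the individuals, must reach an RNA Quality Number of 8. Since pools cannot establish individual integrity, each library will be screened for shortened cDNA and 3′ bias before splicing is compared.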